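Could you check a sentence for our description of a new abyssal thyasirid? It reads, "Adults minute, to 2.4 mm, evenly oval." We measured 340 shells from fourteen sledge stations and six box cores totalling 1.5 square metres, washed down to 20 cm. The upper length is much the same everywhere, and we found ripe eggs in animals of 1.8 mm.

Your stations share gear that either skims the surface or covers little ground, so their agreement may reflect a shared blind spot. Egg-bearing animals can also go on growing and become more angular.

List sizes by gear, penetration, sieved depth and area. Then, most importantly, search regional trawl catches that contained abundant sediment, including shells identified as other species. Match large candidates by prodissoconch or DNA, and plot proportions against length to see whether shape is still changing.

Your cores give a 95% upper density limit for large animals of about 3/area, or two per square metre. Patchiness loosens this, and it excludes nothing below 20 cm.

If deep, voluminous samples also stop near 2.4 mm, keep your sentence. If none are available, write: "Examined shells oval, to 2.4 mm, ripe at 1.8 mm. The gear may have missed larger individuals, so full-grown size and form are unconfirmed."

Go no further than that, because evidence for overlooked adults is sparse and many thyasirids are truly tiny.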